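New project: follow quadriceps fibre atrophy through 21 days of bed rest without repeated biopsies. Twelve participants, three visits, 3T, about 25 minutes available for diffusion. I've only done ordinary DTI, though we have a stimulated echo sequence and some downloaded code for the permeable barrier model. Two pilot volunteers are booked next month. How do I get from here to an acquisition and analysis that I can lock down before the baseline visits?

I would use the pilots to measure repeatability, because you may be chasing a diameter change of only about 5%.

1. Before they come, test the code on simulated curves and scan a water phantom. Diffusivity should stay constant across diffusion times, provided your b-matrices include the crusher and slice gradients.
2. Start with five diffusion times near 30, 100, 250, 500 and 900 ms, at under five minutes each. Use 12 directions, b around 500 s/mm² plus low-b references, 3 × 3 × 10 mm voxels, a short fixed echo time and good fat suppression. Aim for reference SNR above 25 at the longest time.
3. Scan each pilot on two days, at a measured distance above the patella.
4. Denoise, register and fit tensors, then fit each muscle's average radial diffusivity. Fix D0 to a fraction of long-time axial diffusivity, since the full value tends to underestimate diameter. Expect about 0.9, but calibrate it from free fits to the pilots' whole-thigh averages, and constrain tau around those fits. Make vastus lateralis diameter primary, as permeability will mostly reflect your constraints.
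5. Freeze the protocol, code and exclusion rules, including checks with free fits and D0 shifted 10% each way. If repeat diameters differ by more than about 5%, make long-time radial diffusivity your primary outcome instead.

Standardise time of day, prior exercise and 30 to 60 minutes lying down before scanning, since fluid shifts can mimic atrophy. Add a short Dixon scan for muscle volume and, if possible, repeat the baseline, because two pilots give only a rough estimate of precision.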